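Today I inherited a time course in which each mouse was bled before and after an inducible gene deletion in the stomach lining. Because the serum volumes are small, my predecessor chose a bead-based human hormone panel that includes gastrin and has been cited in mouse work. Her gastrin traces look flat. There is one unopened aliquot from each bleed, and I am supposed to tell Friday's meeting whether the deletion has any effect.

Announcing "no effect" could mistake an unresponsive assay for an unresponsive mouse. Using each animal as its own baseline does not help if the antibodies barely detect its gastrin. A human ELISA with mouse citations can miss established hypergastrinaemia, and beads depend on antibody recognition too. The evidence is narrow and does not cover this panel, so I have to check.

I will leave the last aliquots frozen and borrow sera from four mutants that make no acid and four matched normals. I will run them with spikes and a dilution series reaching normal levels. Those technical checks alone would not satisfy me, because the spike is human and background can dilute neatly.

For these independent control groups, I will exponentiate the difference in mean natural logs and its Welch limits. If the known elevation comes through at about its expected size, I can analyse the time course using within-mouse log ratios. If it is lost or badly blunted, I will tell the meeting that we have no answer yet and commit the remaining serum to a radioimmunoassay proven in mice.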